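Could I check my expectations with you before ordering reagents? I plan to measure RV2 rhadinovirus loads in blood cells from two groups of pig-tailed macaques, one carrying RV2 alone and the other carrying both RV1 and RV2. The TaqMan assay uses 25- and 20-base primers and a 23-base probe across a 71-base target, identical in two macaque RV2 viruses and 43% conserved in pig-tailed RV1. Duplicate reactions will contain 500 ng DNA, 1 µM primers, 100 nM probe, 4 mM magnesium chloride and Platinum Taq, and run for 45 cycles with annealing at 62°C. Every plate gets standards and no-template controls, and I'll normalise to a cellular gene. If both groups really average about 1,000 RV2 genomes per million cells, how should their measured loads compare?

TaqMan signal needs both primers and the probe to bind, and your three oligos cover 68 of the 71 bases. Could RV1 add signal or compete for reagents? At 43% identity, it has roughly 40 mismatches across that stretch, far too many to amplify and be detected at 62°C, even with generous primer, magnesium and cycling. As for sensitivity, 500 ng is roughly 80,000 cells, so you would have about 80 RV2 copies per well, with sampling noise of around 11%. That is comfortably measurable. So both groups should come out at about 1,000 RV2 genomes per million cells, differing only by ordinary animal and assay variation. I'd order the reagents.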